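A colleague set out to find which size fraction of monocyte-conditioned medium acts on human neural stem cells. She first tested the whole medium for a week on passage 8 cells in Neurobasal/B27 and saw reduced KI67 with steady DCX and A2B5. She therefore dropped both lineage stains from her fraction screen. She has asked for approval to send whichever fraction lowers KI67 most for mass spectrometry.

The lineage stains were dropped on the strength of a pilot in Neurobasal/B27. That medium can keep DCX and A2B5 flat even as proliferation responds, so her screen could discard a fraction that drives differentiation.

Her passage is suitable, and she should stay below 10 to protect the glial response. Before fractionating, she should retest the same batch in KnockOut DMEM/F-12 with 2% B27 beside her original base, including cell-free controls and a known inducer. If either marker responds, she should screen in the responsive medium with all three stains before choosing fractions.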